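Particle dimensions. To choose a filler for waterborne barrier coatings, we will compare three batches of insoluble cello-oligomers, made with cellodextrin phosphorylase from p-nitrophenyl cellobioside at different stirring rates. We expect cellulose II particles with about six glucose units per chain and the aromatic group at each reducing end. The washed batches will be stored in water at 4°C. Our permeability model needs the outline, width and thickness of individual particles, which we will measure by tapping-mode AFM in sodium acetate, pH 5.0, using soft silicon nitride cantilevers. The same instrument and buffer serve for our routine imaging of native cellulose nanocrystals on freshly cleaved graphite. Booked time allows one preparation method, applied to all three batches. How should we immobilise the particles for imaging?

Picture the particles first. Chains of about six glucose units should pack side by side into thin cellulose II sheets, with their ends exposed on the broad faces. Each chain is held by relatively few contacts, is close to being water-soluble, and carries an aromatic group.

Graphite is tempting because it holds your native nanocrystals. But it does so by attracting the less polar faces of glucose rings, and it should attract nitrophenyl groups as well. In a native crystal, long chains are anchored along their length. Here, the same attraction could draw short chains out of a sheet and rearrange them on the support. You might then obtain sharp images of eroded particles or newly formed layers, with misleading outlines and thicknesses. This is a reasoned risk, but it threatens exactly what your model needs.

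The other conditions worry me less. Acetate at pH 5 should not appreciably hydrolyse the glycosides during imaging. Cold storage should favour the solid, and washing removes most enzyme. Soft cantilevers limit compression, while tip broadening should be small compared with the width of a sheet.

Now consider mica. Its hydrophilic surface offers little incentive for aromatic chains to leave the crystal. Adhesion will be weaker, but a broad, flat sheet can accumulate many weak contacts. Polylysine has little electrostatic advantage for neutral particles and adds an uneven baseline. Drying could improve attachment, but capillary forces can fold and stack sheets, while chemical coupling would modify the material being compared.

I would let a dilute suspension of each batch settle onto freshly cleaved bare mica, rinse gently with your acetate buffer, and image at low force without letting it dry. As the one check, rescan the first field to confirm that particles keep their positions, outlines and heights. I am fairly confident that mica is the safer surface for preserving their dimensions, and only moderately sure that the smallest particles will stay attached.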